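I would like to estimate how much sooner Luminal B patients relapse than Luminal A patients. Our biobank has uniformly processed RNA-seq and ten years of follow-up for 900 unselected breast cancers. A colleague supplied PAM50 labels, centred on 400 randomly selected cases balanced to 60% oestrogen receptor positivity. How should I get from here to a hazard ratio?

Such labels come from subtracting sampled gene medians and choosing the best-correlated centroid. Near ties are common, so another sample would relabel roughly 5% of patients, altering your comparison groups.

Before modelling, take each gene's mean log2 expression within each current subtype, across all 900 cases. Average those means with equal weights, dropping Normal-like if sparse. Subtract the result from the original log2 values and reclassify by Spearman correlation. Check that ten different starting samples now disagree on only around 1% of labels. Then fit your Cox model to the revised groups.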